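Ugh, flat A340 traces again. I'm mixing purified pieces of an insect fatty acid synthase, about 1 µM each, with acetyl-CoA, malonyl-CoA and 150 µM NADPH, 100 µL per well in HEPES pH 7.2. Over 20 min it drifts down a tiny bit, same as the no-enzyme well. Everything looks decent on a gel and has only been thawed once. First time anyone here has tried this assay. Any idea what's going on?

My best bet is that your ACP is apo, or too dilute to work as a separate piece. Neither would show on an ordinary gel. Since the assay is new, though, first check that you can see the NADPH: 150 µM in 100 µL in a standard 96-well plate should read roughly 0.25 to 0.3 above buffer. The slight drift is normal background.

1. The ACP may lack its phosphopantetheine arm, as E. coli often modifies foreign ACPs poorly. Look for the 340 Da addition by intact mass. To load it, incubate 50 to 100 µM ACP with 1 to 2 µM Sfp, 0.5 mM CoA and 10 mM magnesium chloride for 1 to 2 h at room temperature. Desalt afterward, because free CoA inhibits turnover.
2. The pieces may be too dilute now that they aren't tethered. Titrate ACP from 20 to 100 µM with the others at 2 to 5 µM.
3. A reagent may be off. Make fresh NADPH, use a new malonyl-CoA aliquot at 100 to 200 µM with 25 to 50 µM acetyl-CoA, and try 100 mM potassium phosphate at pH 7 with 1 mM TCEP. Record a baseline at 25 to 30 °C, then start with malonyl-CoA.
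4. One piece may be inactive or missing. Check that the KS piece is dimeric by SEC, and that the thioesterase is included for repeated turnover. One palmitate per ACP at 1 µM would lower your reading by only about 0.025.

For the next plate, run Sfp-treated ACP at high concentration, plus the KR-containing piece with NADPH and a few millimolar trans-1-decalone, which needs no ACP. If decalone works, your readout and KR are fine. An intact animal FAS, if you can borrow one, tests the CoA stocks too.

If it stays flat, incubate for several hours, hydrolyze and look for fatty acids by GC-MS or LC-MS, using carbon-13 malonyl-CoA to distinguish product from background palmitate.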